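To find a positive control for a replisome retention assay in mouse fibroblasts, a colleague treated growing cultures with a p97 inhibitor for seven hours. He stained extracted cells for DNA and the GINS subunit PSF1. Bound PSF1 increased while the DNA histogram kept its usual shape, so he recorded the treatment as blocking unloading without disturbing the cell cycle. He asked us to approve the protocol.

The histogram cannot support that claim, because slowing all phases equally preserves its shape, and stalled forks retain GINS too. Human lines appear to stall this way, but he must check his mouse cells.

He should label with 10 µM EdU for 20 minutes, wash, and only then add inhibitor or vehicle. He should measure the labelled cells' DNA content at the start, midway, at seven hours and once controls finish S phase. If controls approach 4N while treated cells lag, the PSF1 increase cannot be assigned to failed unloading alone.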